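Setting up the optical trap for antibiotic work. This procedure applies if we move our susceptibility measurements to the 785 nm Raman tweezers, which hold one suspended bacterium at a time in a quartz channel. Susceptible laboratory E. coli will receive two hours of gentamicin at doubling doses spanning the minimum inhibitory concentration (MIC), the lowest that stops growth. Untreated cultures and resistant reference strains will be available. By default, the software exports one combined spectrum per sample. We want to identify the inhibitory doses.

1. Change the export setting to save every cell. In 532 nm measurements of this strain on glass, gentamicin shifts some spectra one way and some the other, while about half look unchanged near the MIC. If the trap sees the same behaviour, its combined spectrum will understate the response, and the individual shifts will be unrecoverable.

2. Measure about 50 cells per dose near and above the MIC, plus 50 untreated cells that day. The controls show how much cells differ without the drug.

3. Remove the channel, medium and fluorescence backgrounds, normalise over 650–1750 cm⁻¹, and subtract the control mean. Each spectrum now describes a departure from the untreated state.

4. Plot treated and control cells on the first two principal components, the main axes of variation. Keep each dose and day separate so that differences between batches cannot pass for differences between cells.

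5. Let the plot determine the analysis. For a one-sided shift with a clear mean, try averaging or a threshold first. For no shift, check signal quality and plate the cultures to confirm drug activity. For spread on opposite sides, continue below, because those shifts offset each other.

6. Build a library on the trap itself, since spectra depend on the instrument. Label untreated cells "no effect" and cells at inhibitory doses "effect". Try a radial-kernel support vector machine on the full, control-subtracted spectra, as it can form a curved class boundary.

7. Classify new treated cells and take their majority verdict. Start with five treated cells and five controls. Those numbers work for gentamicin at 532 nm and 15 seconds per cell, but may need adjusting here.

8. Compare voting with averaging on days left out of training, including resistant strains, because voting has no demonstrated advantage. Adopt the method that better matches growth tests.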